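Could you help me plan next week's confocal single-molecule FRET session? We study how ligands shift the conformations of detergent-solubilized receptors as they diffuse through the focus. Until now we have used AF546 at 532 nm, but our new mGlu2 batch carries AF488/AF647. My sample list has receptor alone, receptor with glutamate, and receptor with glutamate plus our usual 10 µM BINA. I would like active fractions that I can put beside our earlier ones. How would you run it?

Change the last sample to 1 µM BINA. The compound is tolerable at 10 µM under green light, but it adds fluorescent background at 488 nm. That dose is a 200,000-fold excess over 50 pM receptor, so even feeble emission can hide bursts. With saturating glutamate, 1 µM should keep them visible and still reorient the Venus flytrap domains completely.

1. Dilute the receptor to between 30 and 100 pM. A suitable buffer is saline at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN. Use 10 mM glutamate, and add BINA from a stock ten times weaker than usual so that the solvent fraction matches your earlier samples.

2. Before using any protein, measure buffer with and without the ligands at your acquisition power. The background must sit well under your burst threshold, which is approximately one divided by the maximum interphoton time. For 0.16 ms, that is about 6 kHz.

3. Correct every channel in every condition with its own rate: corrected counts = raw counts − background rate × burst duration. Leftover donor background pushes FRET down and stoichiometry up. This correction cannot rescue bursts you never detected, which is why the dilution comes first.

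4. Run your AF546 reorientation sensor with glutamate at both 1 and 10 µM BINA. Matching active fractions show that the lower dose saturates. A closure sensor cannot tell you this, since glutamate already closes most domains.

5. Set the new results beside the old as state populations, because raw efficiencies depend on the dyes. State the dose for each pair.

Take your blanks seriously, as the evidence for this background is qualitative and its size and spectrum are uncertain. Treat 1 µM as a starting value, and repeat step 4 after changing detergent, agonist or receptor variant. If no dose is both dim and saturating, return to AF546.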